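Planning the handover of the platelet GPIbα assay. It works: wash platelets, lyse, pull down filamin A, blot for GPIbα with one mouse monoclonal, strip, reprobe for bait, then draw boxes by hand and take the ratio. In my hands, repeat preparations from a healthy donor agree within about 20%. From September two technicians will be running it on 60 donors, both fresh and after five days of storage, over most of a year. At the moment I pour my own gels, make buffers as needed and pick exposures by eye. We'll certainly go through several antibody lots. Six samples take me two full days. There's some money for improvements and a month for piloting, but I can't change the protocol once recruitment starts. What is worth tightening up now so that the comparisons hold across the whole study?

First, check your monoclonal's epitope. Stored platelets shed GPIbα's ectodomain, so an antibody against it could make shedding look like lost filamin binding. Storage also trims its sugars, which might alter recognition. Pilot a cytoplasmic tail antibody beside yours on fresh and stored platelets, using gradient gels to retain the remnant. Compare them on precipitates, since good input detection doesn't guarantee seeing the bound pool, and keep both if they disagree. Measure inputs too, and lyse with EDTA and calpain inhibitor to protect filamin.

Spend on precast gels, single reserved antibody lots and two-colour fluorescence, which eliminates stripping and judging exposures. Fix platelet numbers, storage conditions, buffer recipes, box sizes and a linear loading range.

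If freezing lysates proves harmless, run each donor's pair together, blinded, beside an aliquot of pooled reference lysate.

Have both technicians process identical split samples, then set repeat criteria from their agreement. Your 20% may be optimistic, so check that your expected effect remains detectable.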